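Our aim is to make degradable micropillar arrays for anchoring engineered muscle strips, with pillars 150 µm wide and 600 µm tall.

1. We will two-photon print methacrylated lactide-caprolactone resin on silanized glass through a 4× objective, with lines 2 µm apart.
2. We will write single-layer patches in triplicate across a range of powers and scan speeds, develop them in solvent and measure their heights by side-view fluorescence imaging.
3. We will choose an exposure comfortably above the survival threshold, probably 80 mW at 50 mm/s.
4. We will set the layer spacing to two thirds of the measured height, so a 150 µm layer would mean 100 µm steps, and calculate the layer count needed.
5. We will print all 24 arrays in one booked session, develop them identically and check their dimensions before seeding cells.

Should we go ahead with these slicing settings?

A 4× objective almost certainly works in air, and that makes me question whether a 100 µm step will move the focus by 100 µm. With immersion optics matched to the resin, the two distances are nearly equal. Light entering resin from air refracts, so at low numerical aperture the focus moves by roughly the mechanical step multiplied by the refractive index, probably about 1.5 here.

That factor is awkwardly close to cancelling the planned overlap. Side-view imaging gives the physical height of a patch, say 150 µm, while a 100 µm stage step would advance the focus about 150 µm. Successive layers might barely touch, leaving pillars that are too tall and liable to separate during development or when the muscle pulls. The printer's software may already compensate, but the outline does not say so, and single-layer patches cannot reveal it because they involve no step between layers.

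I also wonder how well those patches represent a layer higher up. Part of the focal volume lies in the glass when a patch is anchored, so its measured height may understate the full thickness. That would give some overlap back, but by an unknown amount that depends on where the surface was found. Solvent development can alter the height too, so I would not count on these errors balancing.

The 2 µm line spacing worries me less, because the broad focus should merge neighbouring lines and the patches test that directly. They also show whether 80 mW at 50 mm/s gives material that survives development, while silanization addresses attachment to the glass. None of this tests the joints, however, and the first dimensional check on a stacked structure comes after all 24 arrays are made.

So how much overlap does a sound joint need, even with the distances correct? Possibly far more than a third, since the tips of each elongated voxel receive the least light and may cure only weakly. The size of the shortfall has been measured in only a limited set of printing experiments and could not have been calculated. Layers that measure 150 µm alone can need steps of about 30 µm, with wider stacks developing short, bent or not at all, despite extra power or slower writing. That ratio is only a rough guide, but correcting for refraction alone could leave the step much too large.

I would postpone the arrays and first print a series of complete pillars at commanded spacings of 10 to 100 µm, in 10 µm increments, using the production exposure and glass. After normal development, side views will show which remain continuous and close to 600 µm tall. The widest spacing that does so repeatedly becomes the production setting. Because this calibrates commanded steps against finished pillars, it also absorbs refraction and the part of the focus lost in the glass.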